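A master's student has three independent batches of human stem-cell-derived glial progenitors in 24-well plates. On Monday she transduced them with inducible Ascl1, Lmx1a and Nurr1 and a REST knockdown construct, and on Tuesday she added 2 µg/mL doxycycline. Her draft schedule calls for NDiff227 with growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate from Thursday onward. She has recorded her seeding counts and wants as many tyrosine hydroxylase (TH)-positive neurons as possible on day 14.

Question 1. What should she feed the cells on Thursday?

Answer. She should use B27/Neurobasal, continuing doxycycline and adding 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mm-free-base-equivalent dibutyryl-cAMP, meaning a final concentration of 0.5 mM. The five cocktail ingredients should all go. Following her draft would forfeit something like nine-tenths of the attainable TH neurons.

Question 2. CHIR99021 helps fibroblasts convert. Could she keep a short pulse, or at least keep NDiff227?

Answer. She should keep neither. Requirements depend on the starting cell. Fibroblasts favor an N2-supplemented base with CHIR99021, whereas even temporary exposure reduces TH efficiency in glial progenitors. NDiff227 is also a weak base for them in its own right.

Question 3. How can she tell whether the change worked?

Answer. Since the advice rests on few replicates, she should split each batch between both bases, each with complete cocktail, no CHIR99021 or no cocktail. She should compare TH counts per well and TH/TAU fractions, because total neuron numbers may barely differ. DDC and evoked dopamine release support identity, while GFAP and Ki67 reveal remaining glia and dividing cells.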